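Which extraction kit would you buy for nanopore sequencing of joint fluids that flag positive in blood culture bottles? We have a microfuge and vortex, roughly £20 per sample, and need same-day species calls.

I'd buy Qiagen's QIAamp BiOstic Bacteremia DNA Kit. It's designed for positive bottles, removes inhibitors and bead beats tough Gram positives, and should fit your budget for extraction. You'll also need a vortex adapter and a heat block or water bath.

Start with 1.8 mL of untreated broth and allow about an hour. Skip host depletion and filter out human reads, since culture enriches the bacteria and depletion may leave impurities that kill pores. Quantify by Qubit and, if A260/230 is below 2.2, clean with 1.8× AMPure XP beads and remeasure. Then rapid barcode about 200 ng alongside an uninoculated broth control. An hour or two of sequencing usually gives the species.

If libraries sequence poorly, suspect carryover such as SPS from the bottle, and leave impure extracts out of the pool. Purulent fluids may carry more human DNA than blood, so pilot a few bottles. Only if human reads prevent species calls, test depletion on split samples and separate flow cells, though it may exceed your budget.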